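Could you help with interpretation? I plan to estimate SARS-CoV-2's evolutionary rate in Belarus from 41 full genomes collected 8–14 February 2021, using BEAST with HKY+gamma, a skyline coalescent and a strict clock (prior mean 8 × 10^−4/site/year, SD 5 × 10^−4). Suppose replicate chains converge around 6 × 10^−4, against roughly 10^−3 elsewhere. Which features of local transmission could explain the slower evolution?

You should not attribute that figure to local transmission, because these samples cannot show that the virus evolves more slowly in Belarus. An estimate of 6 × 10^−4 would mostly reflect your priors.

A clock is calibrated by how much extra divergence later samples have accumulated over earlier ones, so the first thing to check is whether your dates span enough time. At 10^−3 substitutions per site per year, a 30,000-base genome gains roughly 30 substitutions annually. Your first and last samples are six days apart, which allows about 0.5 substitutions per lineage, against about 0.3 at the slower rate. Genomes circulating in February 2021 already differed in their distance from the root by several mutations or more, and that scatter would swamp a difference of 0.2. Even a year of sampling can be informative for this virus, but one week is effectively a single time point.

The sequences will constrain branch lengths in substitutions, but a slow rate with an old tree will fit about as well as a fast rate with a young one. BEAST then settles the matter using the clock and skyline priors. Your result lies only 0.4 standard deviations below the prior mean, and if that prior is lognormal, its median is already about 6.8 × 10^−4. Agreement between chains shows only that they sampled the same posterior. You can see the dependence by shifting the clock prior or shuffling the sampling dates: I would expect the estimate to follow the prior and barely respond to the shuffle.

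To estimate a rate, add Belarusian genomes spanning many months, ideally a year, confirm that root-to-tip divergence rises with date, and analyse comparable lineages from elsewhere under the same model. If these 41 are all you have, use an externally estimated rate and report any node dates as conditional on it.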